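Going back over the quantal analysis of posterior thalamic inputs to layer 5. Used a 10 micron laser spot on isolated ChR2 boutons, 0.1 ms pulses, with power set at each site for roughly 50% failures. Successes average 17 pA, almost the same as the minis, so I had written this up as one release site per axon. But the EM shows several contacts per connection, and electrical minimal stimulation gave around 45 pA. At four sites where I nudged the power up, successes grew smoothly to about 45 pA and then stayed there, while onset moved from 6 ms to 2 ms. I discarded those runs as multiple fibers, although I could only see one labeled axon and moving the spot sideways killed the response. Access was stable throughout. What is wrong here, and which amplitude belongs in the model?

Use about 45 pA for the connection and about 17 pA for the quantal size. Most likely your threshold flashes weren't evoking a full, propagating spike, and the discarded runs were the ones that reached the true unitary response.

A brief, weak flash on a bouton need not give all-or-none release. It probably depolarizes the terminal slowly and admits less calcium, giving late, jittery, mini-sized events. Setting 50% failures selects for that regime, so it says little about sites per axon. More light increases and speeds release until the amplitude plateaus, so smooth growth doesn't by itself mean a second fiber. Extra fibers would more likely add discrete steps, and your single visible axon, spatial selectivity and agreement with electrical stimulation all argue against them.

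This doesn't happen in every preparation, so I would check it as follows:

1. Reanalyze the four runs, plotting success amplitude, failures, latency and jitter against power. Look at single trials, since averaging can smooth out a step.
2. At new sites, record a full power series, then repeat it in 1 µM TTX without 4-AP. If the small events survive while the large, early response disappears, they're direct bouton release. If both disappear, that is inconclusive, since sodium channels can also amplify a local depolarization.
3. Move the spot along the same axon, at least 100 microns from the contacts if possible. An all-or-none response near 45 pA would confirm the unitary amplitude. Several steps would reopen the question of multiple fibers.

For new data, use the lowest power at each site where success amplitude and failures have both plateaued and latency is short and stable. Let the small spot isolate the fiber, and confirm at that power that moving it sideways by about one diameter kills the response. Prefer axonal stimulation for release probability and short-term plasticity, because lighting boutons can inflate both calcium entry and depression. If that proves impractical, use the electrical value, with the optical plateau as support.

Reinstate those four runs and drop the single-site conclusion. The ratio of 45 to 17 suggests roughly 2.6 quanta per success, but that isn't the number of release sites. Take that from the EM or a variance-mean analysis, and include failures if the model needs mean response per spike.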